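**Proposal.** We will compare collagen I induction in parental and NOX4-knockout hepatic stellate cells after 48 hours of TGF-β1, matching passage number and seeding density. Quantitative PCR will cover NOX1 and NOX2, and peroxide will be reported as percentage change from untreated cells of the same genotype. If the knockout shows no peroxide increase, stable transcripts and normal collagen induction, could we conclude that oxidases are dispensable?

**Review.** Differences in culture age often confound stellate cell activation, but matching passages takes care of that.

My concern is that an unchanged endpoint says nothing about how it was reached. When a backup operates, even an important component can be deleted with little effect. Mouse nerves lacking two ion channels still release a peptide at high lidocaine doses, for example, because a separate mechanism takes over.

Here NOX1 could preserve collagen induction, and you would wrongly dismiss the whole family. It can sustain elevated basal H₂O₂ after NOX4 deletion, which percentages erase. Your PCR would miss it too, since NOX1 expression holds steady while the shared subunit p22phox climbs.

The literature is divided, so please test this directly. Report all four peroxide rates per mg protein per hour, and add immunoblots for p22phox and other partners. Include transient NOX1 knockdown in the knockout. Claim redundancy if peroxide and collagen induction both drop, and consider independence only if induction persists with output suppressed.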